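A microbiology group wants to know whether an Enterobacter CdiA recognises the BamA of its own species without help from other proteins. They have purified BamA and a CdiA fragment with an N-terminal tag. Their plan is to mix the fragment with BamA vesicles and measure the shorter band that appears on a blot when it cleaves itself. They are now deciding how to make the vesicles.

Most people would first try bacterial polar extract, since BamA folds barrels in it. Consider, though, how the band arises.

CdiA must dock, insert and cleave. At a fixed time, the cleaved fraction is roughly

f = D × I × C,

where D is the probability of docking, I that of insertion once docked, and C that of cleavage once inserted. A small receptor-independent route adds to this.

Barrel folding tests none of these terms, because CdiA appears to insert without BamA's gating action. If the lipid drives any term to zero, a true receptor looks inactive. Expect that outcome from E. coli polar extract.

The lipid must therefore first permit the reaction. Saturated C10 to C14 phosphatidylcholines do, and DMPC does best. Its background is modest, around a tenth cleaved against some seven tenths with BamA.

So prepare DMPC vesicles with and without BamA, incubate with CdiA for four hours at 25 °C, and compare cleaved/(cleaved + uncleaved). This preference is established for only one fragment, so also compare headgroups and chain lengths, each with and without the Enterobacter receptor.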